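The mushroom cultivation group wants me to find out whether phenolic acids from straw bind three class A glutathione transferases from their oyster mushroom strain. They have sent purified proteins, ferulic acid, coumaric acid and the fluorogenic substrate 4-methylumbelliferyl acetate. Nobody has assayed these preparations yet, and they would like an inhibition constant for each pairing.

The natural first move is to load every well with glutathione and inhibit whichever enzymes light up. But I could lose a usable protein that way. Fungal class A enzymes can turn this substrate over slowly alone, and glutathione makes some faster and others undetectable. The evidence comes from very few species, so I must check ours.

I'll try 2 µM protein with 200 µM substrate at pH 8.0 for an hour, at both zero and 5 mM glutathione. I'll judge each initial slope against its own protein-free background and accept activity in either. If glutathione erases a signal, titrating it should help separate suppression from a rising background. I also want a mock purification, since stray esterase could explain a slow rate.

For binding, I'll leave glutathione out and cross substrate concentrations (S) up to 500 µM with phenolic concentrations (I) up to 10 mM, solubility permitting. After correcting fluorescence losses with product standards, I'll obtain Ki by comparing competitive inhibition, v = Vmax·S/[Km(1 + I/Ki) + S], with noncompetitive inhibition, v = Vmax·S/[(1 + I/Ki)(Km + S)].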